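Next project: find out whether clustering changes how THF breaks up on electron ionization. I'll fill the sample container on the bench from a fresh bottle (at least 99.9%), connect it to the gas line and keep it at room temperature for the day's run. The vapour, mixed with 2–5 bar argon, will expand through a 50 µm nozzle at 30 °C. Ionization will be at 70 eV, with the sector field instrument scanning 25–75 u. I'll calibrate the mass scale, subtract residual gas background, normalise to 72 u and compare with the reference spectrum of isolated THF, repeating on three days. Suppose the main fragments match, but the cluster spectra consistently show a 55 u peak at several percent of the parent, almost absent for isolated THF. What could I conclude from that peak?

THF is hygroscopic, and 55 u also fits the protonated water trimer. However, a fresh bottle, briefly opened and then connected to the line, should contain only roughly 0.1% water or less. THF would outnumber water by hundreds to one and binds protons much more strongly than a water molecule does, so bare water trimer ions at several percent are implausible. They would also bring a companion at 37 u, already within the scan.

The peak therefore indicates that clustering opens or strongly enhances a fragmentation route. The likeliest assignment is C4H7+, formed by proton transfer within the cluster followed by water loss from protonated THF (73 u), although nominal mass alone does not prove the formula.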